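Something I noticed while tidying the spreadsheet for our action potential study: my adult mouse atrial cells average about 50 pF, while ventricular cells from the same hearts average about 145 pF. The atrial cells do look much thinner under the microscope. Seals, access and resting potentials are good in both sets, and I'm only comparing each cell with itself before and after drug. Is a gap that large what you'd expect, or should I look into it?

Yes, that gap is what you'd expect. Adult mouse atrial myocytes are typically around 40 to 70 pF and ventricular myocytes around 120 to 200 pF. Capacitance tracks membrane area, and atrial cells are thinner and have fewer T-tubules, so a roughly threefold difference fits what you see under the microscope.

With each cell serving as its own control, size won't bias your drug comparison. Report the capacitances separately for each cell type and carry on with the analysis.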